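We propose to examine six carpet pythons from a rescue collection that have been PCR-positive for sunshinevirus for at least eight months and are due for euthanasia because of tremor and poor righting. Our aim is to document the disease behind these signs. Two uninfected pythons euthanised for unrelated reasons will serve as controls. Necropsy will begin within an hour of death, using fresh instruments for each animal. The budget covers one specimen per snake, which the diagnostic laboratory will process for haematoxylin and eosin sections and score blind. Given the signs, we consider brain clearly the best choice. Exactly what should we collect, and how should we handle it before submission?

Tremor and poor righting point to the central nervous system, and sunshinevirus is associated with neurological disease, so brain is a sound choice. Lung or kidney might show infection but would not explain these signs. Eight months of PCR positivity does not guarantee visible lesions, although continuing signs make them more likely. An hour's delay should cause little autolysis, and carryover between animals matters little for routine histology.

What counts as brain matters more. The expected changes are chiefly white matter spongiosis and gliosis in the hindbrain, sometimes with little inflammation, so a forebrain sample could miss them. A carpet python's brain is only a few centimetres long and roughly a centimetre or less across. It should fit in one cassette, so there is no need to choose a region. Formalin need only penetrate a few millimetres, provided that the braincase has been opened.

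Because the expected lesion consists partly of empty spaces, handling must avoid imitating it. Freezing, traction and prolonged holding in alcohol can all create misleading spaces in nervous tissue. Prompt fixation and identically processed controls, scored blind, should keep that risk small.

The best specimen, with good confidence, is therefore the whole brain in one piece, including the cerebellum, entire brainstem and a few millimetres of attached spinal cord. Use chemical euthanasia that leaves the brain intact, without pithing. Remove the skull roof, divide the cord behind the skull, cut the cranial nerves and ease the brain into at least ten volumes of 10% neutral buffered formalin. Fix for about 48 hours at room temperature and submit it in formalin, requesting longitudinal sections near the midline that include hindbrain white matter.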